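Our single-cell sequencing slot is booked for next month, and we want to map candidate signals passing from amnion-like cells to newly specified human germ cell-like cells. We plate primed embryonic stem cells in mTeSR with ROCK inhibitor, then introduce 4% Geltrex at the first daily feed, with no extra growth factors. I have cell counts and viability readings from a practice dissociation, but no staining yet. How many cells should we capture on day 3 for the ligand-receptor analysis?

No capture size will help until the receiving population exists. Introducing Geltrex a day after plating yields epiblast-like or amniotic cysts that lack germ cell-like cells. You need to add it about two hours after plating.

Run a pilot on surfaces coated with 1% Geltrex for an hour at 37°C. Plate 30,000 single cells/cm² in mTeSR plus 10 µM Y-27632. At hour 2, gently exchange this for cold-mixed 4% (v/v) Geltrex in the same medium, inhibitor included. Drop the inhibitor at hour 24, and replenish the Geltrex medium daily. Since the timing has been mapped only coarsely, include wells overlaid at hours 12 and 24.

On day 3, confirm ISL1-positive amnion-like cells and measure the fraction of all cells co-expressing TFAP2C, SOX17 and NANOG. Divide the number of germ cell-like cells you want by that fraction. Expect a few percent: if yours were 3%, obtaining 300 would take about 10,000 usable cells, plus an allowance for losses. BMP and WNT are the likeliest signals to examine first.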